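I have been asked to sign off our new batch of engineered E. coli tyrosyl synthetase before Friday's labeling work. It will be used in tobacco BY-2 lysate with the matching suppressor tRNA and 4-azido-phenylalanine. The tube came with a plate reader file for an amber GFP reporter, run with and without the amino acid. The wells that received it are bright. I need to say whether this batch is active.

Would a dead batch have looked any different? Possibly not. BY-2 lysate can read through amber with just this azide and the suppressor tRNA, apparently because tobacco synthetases do the charging. That signal also vanishes without the azide, so the file cannot answer my question.

What I need most is a reaction missing only our enzyme. I will run it (H) in replicate beside the complete mix (C), starting with 5 mM azide, 50 nM tRNA template and, in C, 2 µM purified synthetase. I also want azide-free wells, a template-free blank and GFP without the amber codon (R). After subtracting the blank, I will calculate the gain as (C − H)/R and sign only if C consistently beats H.

A tie could mean either inactive enzyme or activity hidden by the host. If both sit near R, I will reduce the azide or tRNA template and titrate the enzyme from zero.

The host explanation rests on limited fluorescence data, with no enzyme identified, so I must measure H in our own lysate. Should it be at background, the original comparison was adequate.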